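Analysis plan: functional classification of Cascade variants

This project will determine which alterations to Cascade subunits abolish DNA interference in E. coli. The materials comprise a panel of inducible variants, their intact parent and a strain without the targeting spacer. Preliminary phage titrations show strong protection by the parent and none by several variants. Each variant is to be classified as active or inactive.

Classification will rest on plasmid transformation, because plaques can miss weakened interference entirely despite the parent's larger effect against phage. We will induce every strain before preparing at least three independent competent batches, then electroporate target, escape-mutant and empty plasmids separately. Each batch's score will be log10(empty efficiency/target efficiency), minus the no-spacer score. The parent should score near 2, and escape must match empty. Any reproducible, target-specific reduction will count as active. Inactive will mean a confidence interval including zero and excluding 0.5, an unvalidated working margin. Unresolved variants will be retested.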